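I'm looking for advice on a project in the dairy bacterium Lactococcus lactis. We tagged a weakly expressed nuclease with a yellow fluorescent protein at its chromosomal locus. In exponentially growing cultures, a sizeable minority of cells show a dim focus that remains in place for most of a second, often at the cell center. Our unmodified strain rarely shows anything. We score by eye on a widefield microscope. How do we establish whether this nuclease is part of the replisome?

Build a strain expressing only the fluorescent protein from the nuclease's promoter, and judge your fusion against that. Unmodified cells reveal just noise and autofluorescence. Free fluorophore can produce seemingly fixed foci in roughly 30% of cells while an unmodified strain stays under 1%. The cause is unknown and experience differs between labs, so determine your own background.

1. Delete the nuclease coding sequence from the fusion, preserving transcription and translation signals. Compare brightness and growth. Any other promoter you study needs its own control.

2. Tag replisome subunits of known stoichiometry, including single-copy and multicopy ones. The fewest copies that score clearly above their background define your limit. One copy may well be invisible by this test.

3. Wash stationary-phase cells into salts, verify that they are not growing, and image them. Check that your multicopy standards fall toward background. Be cautious with temperature-sensitive replication mutants, since warming alone can remove foci.

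4. Fix a scoring rule, such as staying within one pixel in three of four frames, and list transient foci separately. Across independent experiments, measure the stable-focus fraction for the fusion, f, and the fluorophore alone, b. Differences of a few percentage points can be ordinary scatter. If specific and background foci arise independently, (f − b)/(1 − b) approximates the fraction of cells with detectable specific foci.

5. Compare central localization with chance, calculated as window length divided by nucleoid length. Background foci can occupy fork-like positions too.

6. Conclude replication-associated binding only if the growing fusion strain exceeds both the fluorophore-only and non-replicating controls. An excess that remains without replication could be nonspecific DNA binding or slow diffusion, leaving your question open.

If there is no excess, report that binding was not detected at your calibrated limit. Fewer copies, brief visits or binding at a minority of forks remain possible, and the raw percentage gives no minimum for binding.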